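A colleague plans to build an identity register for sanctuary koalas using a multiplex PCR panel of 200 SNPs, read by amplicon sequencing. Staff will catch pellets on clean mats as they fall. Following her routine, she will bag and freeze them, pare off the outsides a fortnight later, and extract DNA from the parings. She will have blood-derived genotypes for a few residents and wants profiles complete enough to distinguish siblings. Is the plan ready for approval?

The plan needs a comparison of handling methods first. On a capture panel, koala pellets frozen untreated and then pared leave around two thirds of loci without a call. Air-drying beforehand barely helps. A wash made before freezing leaves only around a sixth missing, much like tissue. Whether amplicon sequencing gains as much is not established, but she cannot count on recovering the benefit once everything is frozen.

She should collect matched pellets and put one of each pair through her routine. The other should go, within two hours of dropping, into a 5 mL tube with 800 µL of PowerFecal Pro CD1 lysis buffer. She should invert it ten times, discard the pellet, freeze the liquid straight away at −20°C and extract that liquid within a month.

Both extracts should then run on her own panel. The measures are missing loci and, separately, agreement with blood or another pellet. DNA yield would mislead, because bacteria and leaves contribute to it.

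I would approve this pilot, and switch the register to washes if they give more calls with matching genotypes.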